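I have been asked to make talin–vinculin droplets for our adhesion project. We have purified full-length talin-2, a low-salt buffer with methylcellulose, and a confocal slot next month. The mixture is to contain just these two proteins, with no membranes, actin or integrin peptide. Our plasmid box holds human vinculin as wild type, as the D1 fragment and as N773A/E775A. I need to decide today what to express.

Talin will be closed, so vinculin has to be open enough to engage it. N773A/E775A tempts me, but it weakens only one of two head–tail contacts, and the other should still prevent droplets. D1 won't serve either, probably because it binds without linking talin dimers. I'll therefore add K944Q, R945Q and K1061Q to the full-length N773A/E775A plasmid, disrupting both contacts. That requirement is established only in low-salt, crowded buffer, which matches ours. I'll image the double mutant alongside, expecting droplets only when all five substitutions are present.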